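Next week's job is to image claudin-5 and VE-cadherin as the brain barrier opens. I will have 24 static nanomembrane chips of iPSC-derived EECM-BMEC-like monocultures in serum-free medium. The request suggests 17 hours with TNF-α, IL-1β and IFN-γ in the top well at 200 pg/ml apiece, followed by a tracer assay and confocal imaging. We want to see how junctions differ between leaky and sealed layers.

I need neighboring cells to remain if I'm going to image junctions. Although 200 pg/ml sounds mild, these cultures noticeably lose cells at 50 to 100. At 25, permeability roughly triples and most barriers are disrupted, while 10 opens only some. That is known for one line, and the cell loss hasn't been quantified, so I'll spend the first chips checking ours.

They'll receive 0, 1, 10, 25, 50, 100 or 200 pg/ml apiece from above for 17 hours. I'll photograph them alive in phase contrast, noting holes and reporting any chip beyond assaying.

Then I'll give them lucifer yellow for an hour and solve 1/Pe = 1/Ps − 1/Pm for the endothelial value, Pe, using whole-chip permeability as Ps and a coated blank as Pm. If untreated layers come in at or below 0.6 × 10⁻³ cm/min, that will be my boundary for sealed. ICAM-1, scaled to those same controls, will verify activation.

I'll book the confocal work for 25 pg/ml apiece, and drop lower if the pilot shows missing cells there.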